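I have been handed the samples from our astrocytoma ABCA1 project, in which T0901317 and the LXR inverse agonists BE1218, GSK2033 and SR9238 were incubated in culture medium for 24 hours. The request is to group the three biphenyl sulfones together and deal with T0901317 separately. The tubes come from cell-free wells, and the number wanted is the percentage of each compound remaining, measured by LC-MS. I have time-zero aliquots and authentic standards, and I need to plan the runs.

Is there any reason not to group these by family? It would matter if the grouping were meant to say which compounds raise or lower ABCA1. Relatives carrying the same inverse agonist label can move a promoter in opposite directions, and I would then need responses relative to vehicle in the relevant cells. But these wells held no cells, and I am only measuring how much compound is left. The grouping just organises the analytical work, and chemical similarity is a sensible basis for that.

I will go ahead as requested, developing one extraction and gradient for the three sulfones and handling T0901317 separately. Each compound gets its own calibration curve, prepared in the same medium, with an internal standard added before extraction. I will check recovery and run blanks for carryover. Time-zero and 24-hour samples will go in the same batch, and I will report 100 × (concentration at 24 hours)/(concentration at time zero) for each compound, with the spread across replicates. I can book the instrument now.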